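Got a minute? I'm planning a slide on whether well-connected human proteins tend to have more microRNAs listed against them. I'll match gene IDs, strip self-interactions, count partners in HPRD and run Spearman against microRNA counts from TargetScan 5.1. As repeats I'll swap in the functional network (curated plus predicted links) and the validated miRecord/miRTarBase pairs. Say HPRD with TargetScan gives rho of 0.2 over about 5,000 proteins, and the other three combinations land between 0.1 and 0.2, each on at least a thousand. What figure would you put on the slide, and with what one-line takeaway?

My first thought is whether false links in these noisy databases could produce the correlation by chance. With 5,000 proteins, the standard error of rho is roughly 0.014, so 0.2 is about fourteen standard errors from zero. Independent errors in the two counts would generally weaken a correlation, so I can dismiss that.

Then I wonder what the handling adds. Matching IDs restricts me to genes present in both sources, which limits the scope, and could duplicate genes with several transcripts, so I'd keep one row per gene. Stripping self-interactions removes at most one partner per protein, and Spearman keeps extreme hubs from dominating. None of that plausibly manufactures 0.2.

The databases themselves do carry other signals. HPRD and validated microRNA pairs both favour heavily studied genes, while TargetScan favours long, conserved 3′ UTRs. Research attention could inflate the curated pairing, but it is a weaker explanation for sequence-based predictions, and all four combinations agree in direction, although they share data. UTR length could explain a fair part of the association, but those genes would still have more microRNAs listed against them, which is all the slide claims.

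I'd put up “Spearman ρ = 0.2, n ≈ 5,000, HPRD versus TargetScan 5.1”, with a rough 95% interval of 0.17–0.23 and a note that the other three combinations give 0.1–0.2. My takeaway would be: “Better-connected human proteins tend to have more microRNAs listed against them, a weak but consistent association across the datasets tested.”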